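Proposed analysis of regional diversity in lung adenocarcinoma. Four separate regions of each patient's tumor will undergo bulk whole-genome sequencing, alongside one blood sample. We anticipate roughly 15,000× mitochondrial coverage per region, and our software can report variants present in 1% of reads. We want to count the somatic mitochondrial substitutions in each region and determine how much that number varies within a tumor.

Each region will be counted at a threshold of 5% heteroplasmy, meaning mutant read fraction. Every region is a bulk tumor genome, in which calling down to 1% can bring in surplus T>G substitutions despite deep coverage, caller agreement, a matched normal and reads on both strands. If that surplus is technical, as suspected, it would inflate the regional counts we intend to compare.

We will intersect Mutect2 in mitochondrial mode with a tumor-normal caller based on SAMtools mpileup, and exclude positions 513–525 and 3105–3109. A call must exceed 5% in the region, fall below 1% in blood and have at least two supporting tumor reads per strand.

Any lower threshold will require matching strand-specific spectra at 1–5% and above 5%, with the mitochondrial control region plotted separately, followed by confirmation of key calls in an independent library. Added T>G, lost strand bias or an unworkable comparison will leave the threshold unchanged. We will then report variation within each tumor as variation in the number of substitutions above 5%.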